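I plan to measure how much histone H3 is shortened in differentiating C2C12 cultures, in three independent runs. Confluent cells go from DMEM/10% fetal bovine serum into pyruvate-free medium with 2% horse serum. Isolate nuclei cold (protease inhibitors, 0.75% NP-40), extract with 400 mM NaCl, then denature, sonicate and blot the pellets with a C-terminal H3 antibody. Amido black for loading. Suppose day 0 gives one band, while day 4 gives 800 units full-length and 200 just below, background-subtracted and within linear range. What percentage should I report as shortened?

I start with what the antibody sees. An N-terminally shortened H3 keeps its C-terminal epitope, so both forms should be detected about equally, and proteins so close in size should transfer similarly. The denominator is the sum of the two bands, and loading cancels because they share a lane.

Next I wonder whether a nuclear preparation suited to ordinary mononucleated cells carries over to myotubes. It relies on recovering nuclei representatively and on H3 staying with the DNA in salt. Myotube nuclei can remain tangled in myofibrils, but that material pellets too, and no filtration step is described that would discard it. At 400 mM NaCl, H3 stays bound through its histone fold, with or without the end of its tail. Even to turn a true 30% into 20%, I would have to lose about 40% of the shortened form selectively, which seems unlikely at this salt concentration.

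The method also relies on proteolysis stopping at lysis. Differentiating muscle cells can have more cathepsin activity, so a clean day 0 lane doesn't strictly exclude cutting in the day 4 tube. Still, the preparation is cold, contains inhibitors and removes most of the cytoplasm, so I wouldn't expect it to cleave anything like a fifth of nucleosomal H3. Lysing a parallel dish directly in hot SDS would confirm that cheaply, but I see no reason to discount the number.

I would report 200/(800 + 200), or 20%, of H3 in the salt-resistant chromatin fraction as shortened at day 4, with none detectable at day 0. That is an average across the culture, including both myotubes and unfused cells.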